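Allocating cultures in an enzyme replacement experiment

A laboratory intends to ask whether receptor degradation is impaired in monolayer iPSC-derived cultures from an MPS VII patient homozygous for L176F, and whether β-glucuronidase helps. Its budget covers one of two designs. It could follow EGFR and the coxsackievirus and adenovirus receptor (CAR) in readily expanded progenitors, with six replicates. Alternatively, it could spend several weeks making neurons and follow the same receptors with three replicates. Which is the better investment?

The neurons are worth the wait. Progenitors from such a patient lose both receptors normally, so extra replicates would only strengthen a misleading all-clear. In the neurons, EGFR still declines normally, but CAR fails to decline unless enzyme is supplied. Both the cell stage and the receptor therefore matter.

Immunoblot healthy, patient and treated neurons with and without ligand, using EGF for EGFR and canine adenovirus type 2 fiber knob for CAR. Verify clear loss in healthy neurons, judge rescue by CAR, and confine any finding of normality to the receptors measured.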